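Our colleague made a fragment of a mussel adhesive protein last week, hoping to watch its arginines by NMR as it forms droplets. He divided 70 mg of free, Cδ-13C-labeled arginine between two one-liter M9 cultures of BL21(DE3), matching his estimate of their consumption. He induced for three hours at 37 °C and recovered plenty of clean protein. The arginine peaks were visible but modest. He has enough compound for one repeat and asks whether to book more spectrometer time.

The first thing to review is his dose of 35 mg/L. A consumption estimate relies on added arginine shutting down synthesis, yet it understates the need about twofold, even in glucose and ammonium medium. Labeling lags until about 40 mg/L, then rises steeply and levels off above 85% at 80–120 mg/L. Most arginine in his protein is probably unlabeled, which a good yield would never reveal.

He can verify this against a concentrated unlabeled sample by 1H–13C HSQC, with both samples fully dissolved. Divide the labeled-to-reference height ratio of the arginine Cδ–Hδ signals by the mean ratio for the methyls, then multiply by 0.011. This approximates the labeled fraction.

If it is low, the next 70 mg belongs in 700 mL, giving 100 mg/L. He should add it at OD600 0.6, wait 30 minutes, and induce as before. He will get less protein but should get much more signal per milligram. Not every lab sees the same response, so he should measure the new batch before booking long experiments.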